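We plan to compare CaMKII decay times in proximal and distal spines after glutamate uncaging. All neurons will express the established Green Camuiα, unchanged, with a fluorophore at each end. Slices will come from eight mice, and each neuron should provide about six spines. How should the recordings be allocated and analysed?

Replication cannot remove a bias built into a labelled stand-in, and attachments can interfere with a protein's working contacts. Some light-driven pumps lose their current when tagged, possibly through obstruction or poor delivery. Likewise, moving this sensor's design to CaMKIIβ appears to disrupt assembly, which should shorten responses that rely on phosphorylation between neighbours. An isoform comparison would therefore begin by sizing each sensor.

Here nothing is transferred. Both groups use the α construct, in which this design is known to preserve holoenzymes, so the effort can go straight into imaging. Record three proximal and three distal spines per neuron, alternating their order. Fit the decays, calculate the difference within each neuron, and average by mouse, giving eight independent differences to test.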